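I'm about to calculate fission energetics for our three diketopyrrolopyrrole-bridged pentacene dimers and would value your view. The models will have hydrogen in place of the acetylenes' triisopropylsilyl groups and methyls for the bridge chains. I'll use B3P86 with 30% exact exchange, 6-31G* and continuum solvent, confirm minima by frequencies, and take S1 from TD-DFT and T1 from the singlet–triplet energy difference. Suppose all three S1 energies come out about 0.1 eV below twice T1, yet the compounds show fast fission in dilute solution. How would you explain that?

These excitations live in the conjugated π system, and your calculation compares two separately approximated energies. TD-DFT tends to put the lowest bright singlet of acenes too low, and any error in T1 gets doubled, so I'd allow roughly 0.2–0.3 eV on the balance. Twice T1 also describes independent triplets, while fission first makes a coupled pair that may lie slightly lower.

Could the trimming be responsible? The alkyl chains barely touch the frontier orbitals, and you've kept the acetylenes. Removing the silyl groups probably raises S1 by roughly 0.1 eV or less and T1 by a smaller amount, so the shifts partly cancel in S1 minus twice T1. What remains should be well inside the method's error, and I'd keep the models.

So I see no contradiction. Your result means that fission is approximately isoenergetic, and the true balance could easily be slightly downhill. Even a real 0.1 eV deficit is only about four times kT at room temperature, which adequate coupling through the bridge, helped by charge-transfer states, can overcome quickly.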